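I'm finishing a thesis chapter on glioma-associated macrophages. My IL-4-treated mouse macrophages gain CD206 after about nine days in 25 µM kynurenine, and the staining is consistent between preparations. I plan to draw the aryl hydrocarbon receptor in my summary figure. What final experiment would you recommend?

Slow rises like yours can develop as macrophages convert kynurenine into quinolinate, so your figure may credit the wrong molecule. Set up vehicle, kynurenine and equimolar quinolinate, each with and without UPF648 to inhibit conversion. Check by mass spectrometry that quinolinate production drops, and read CD206 on day nine. If only quinolinate still works under inhibition, draw it as the mediator, with dashed arrows through NMDA receptors, Foxo1 and PPARγ until you test them. Should kynurenine still work, explore direct signaling or another branch.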